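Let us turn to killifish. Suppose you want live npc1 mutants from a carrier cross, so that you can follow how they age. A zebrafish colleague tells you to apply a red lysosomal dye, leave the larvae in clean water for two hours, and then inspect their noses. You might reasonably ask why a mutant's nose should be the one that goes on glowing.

The cause is unsettled: enlarged lysosomes may hold dye longer, or mutants may load more and lose it equally fast. The effect itself is clear in 3-day-old npc1 hg37 zebrafish. Fresh LysoTracker Red barely distinguishes mutants, but after a 2-hour washout their olfactory placodes stay bright while their siblings' do not. For killifish, that interval is an untested starting point. Score one clutch individually, immediately and at 2 hours, and genotype bright and dim larvae. If the later reading separates them better, as zebrafish would suggest, raise the larvae whose placodes stay bright.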